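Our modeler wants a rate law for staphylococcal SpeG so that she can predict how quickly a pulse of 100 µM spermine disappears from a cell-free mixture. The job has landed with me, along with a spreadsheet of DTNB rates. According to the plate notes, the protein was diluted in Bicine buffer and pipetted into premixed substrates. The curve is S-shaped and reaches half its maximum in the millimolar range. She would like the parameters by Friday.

Normally I would fit these rates and pass them on, but that could make predicted clearance orders of magnitude too slow. SpeG appears to be primed by allosteric polyamine binding, and this protein met none beforehand.

I need new rates. I will keep 4 mM spermine in the stock and 0.4 mM in the working dilution, pre-incubate at each test concentration until rates settle, and initiate with acetyl-CoA at 1 mM final, counting carried-over spermine. Matched unprimed wells will show how much handling really explains. She will get both fits, labeled, since her mixture's enzyme state is uncertain.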